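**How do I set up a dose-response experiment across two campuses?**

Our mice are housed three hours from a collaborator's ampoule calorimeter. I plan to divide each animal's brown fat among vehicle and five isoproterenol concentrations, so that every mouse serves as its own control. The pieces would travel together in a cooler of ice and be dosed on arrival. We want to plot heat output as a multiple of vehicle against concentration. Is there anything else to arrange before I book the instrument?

**Best answer**

Arrange a portable incubator that holds 37 °C. Collect the pieces directly into prewarmed high-glucose DMEM containing HEPES, stabilized glutamine and 1% bovine serum albumin, and carry them warm. Keep the whole interval from dissection to loading within six hours, over which basal heat should remain near its fresh level. An unheated box is no substitute, as room temperature has not been validated.

Pairing within a mouse cannot cancel the effect of the cooler, because cold affects the two sides of your ratio differently. After hours on ice, vehicle-treated brown fat may give as little as half its normal heat despite rewarming, while strongly stimulated pieces give about their normal amount. Your curve would climb too high and look like proof of healthy tissue. Mitochondrial preservation buffer does not prevent this.

On arrival, weigh the pieces, equalize total volumes, dose, seal and allow about 45 minutes for equilibration. Plot absolute blank-subtracted heat per gram as well as fold change.

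Evidence for warm holding is sparse and does not cover travel. First compare transported tissue's baseline with that of comparable tissue dissected beside the instrument.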